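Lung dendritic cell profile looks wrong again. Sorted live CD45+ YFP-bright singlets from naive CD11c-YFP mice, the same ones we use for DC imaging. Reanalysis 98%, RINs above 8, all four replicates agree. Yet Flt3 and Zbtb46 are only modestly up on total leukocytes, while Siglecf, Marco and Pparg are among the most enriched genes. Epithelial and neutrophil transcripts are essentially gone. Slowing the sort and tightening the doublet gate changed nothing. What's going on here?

You're almost certainly sorting mostly alveolar macrophages. They are CD11c-high, strongly autofluorescent in the YFP channel, and outnumber DCs in naive lung. Siglecf, Marco and Pparg are their signature, and 98% purity only shows that the cells match your gate.

To confirm, stain one digest for Siglec-F and CD64 and backgate your YFP-bright population. Then sort live CD45+ singlets that are Siglec-F negative, CD64 negative, CD11c+ and MHCII-high, adding CD26 if you can. Split them by XCR1 or CD103 versus CD11b for subsets. Don't require the brightest YFP, which may exclude real DCs.

Expect far fewer cells, so pool two or three mice and check Flt3 and Siglecf by qPCR before sequencing. Check your imaging too, as some round, sessile alveolar cells may have been counted as DCs.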